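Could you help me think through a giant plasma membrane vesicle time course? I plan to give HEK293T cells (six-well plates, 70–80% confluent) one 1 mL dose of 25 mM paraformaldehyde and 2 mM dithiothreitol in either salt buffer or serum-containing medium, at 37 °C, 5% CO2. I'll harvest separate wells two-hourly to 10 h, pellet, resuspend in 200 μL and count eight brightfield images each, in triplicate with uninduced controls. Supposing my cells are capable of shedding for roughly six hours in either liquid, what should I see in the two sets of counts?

Let's start with what each well records. It gets one dose and is harvested once, so its count represents everything released up to that time, less anything lost. When shedding stops, the vesicles already made remain in the liquid.

We might wonder whether a plateau would just mean that the reagents had run out. One millilitre supplies 25 μmol of formaldehyde, whereas a well of cells offers very roughly a micromole or less of reactive groups. Amino acids and serum proteins in the medium will tie up more, but probably leave a substantial excess. Dithiothreitol is less durable, since it oxidises and reacts with formaldehyde. However, the chemical damage that triggers blebbing happens early and is largely irreversible, so shedding shouldn't need a constant concentration. Depletion would have to stop release well before six hours to change our curve, which is unlikely with cells that can shed that long in either liquid.

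We should also consider vesicles bursting while they wait. A clear late decline would need a sizeable share to vanish within four hours, and these vesicles generally persist for longer than that. Pelleting will lose some, but similarly at each time point.

So we should see both sets of counts rise through 2 and 4 hours, level off at around 6 hours, and stay roughly flat at 8 and 10 hours, with uninduced controls near background. The plateau heights may differ, because equal shedding duration doesn't imply equal rate or recovery. Harvesting at about six hours should give close to the full yield in either liquid.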